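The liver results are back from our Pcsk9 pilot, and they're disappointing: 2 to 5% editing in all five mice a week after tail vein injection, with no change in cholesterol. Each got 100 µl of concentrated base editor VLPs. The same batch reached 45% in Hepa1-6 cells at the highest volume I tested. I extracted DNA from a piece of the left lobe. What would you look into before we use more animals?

The likeliest problem is too few active particles. Reaching only 45% at your top volume in Hepa1-6 suggests a modest batch, since potent preparations usually saturate cultured cells with little material. Unchanged cholesterol is expected at 2 to 5% editing. I'd work through these in order.

1. Work out the dose. Efficient liver editing takes roughly 7 × 10^11 eVLPs per mouse, and you get much less at lower doses. Measure your batch by p30 and Cas9 ELISA, and run a full dilution series on cells. If you are severalfold short, scale up and concentrate further.

2. Check potency per particle. A curve still rising at 45% suggests dilute material, while a plateau points toward the guide, editor, cell entry or underloaded particles. Transfect the editor and guide plasmids to separate these. If that edits poorly, use the standard Pcsk9 exon 1 splice donor guide with ABE8e. If it edits well, check Cas9 per p30, guide supply and that you have the v4 architecture or later. If loading is low, especially with a cytosine editor, try human codon optimization of the fusion's Gag, leaving the Gag-Pol helper unchanged. Gag and editor are translated as one protein, so native MLV codons can limit supply in human producer cells. The benefit for other editors or in liver is uncertain, so first compare both versions for loading and for editing in cells at matched p30.

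3. Compare handling. If the cells got fresh particles and the mice got stored ones, retest an aliquot with the same history. Use fresh or once-thawed material, and avoid aggregates, which Kupffer cells clear readily. A sucrose cushion gives cleaner material than PEG alone.

4. Get more from these mice. Sequence other lobes if you kept them, with an untreated control, and measure PCSK9 in any saved serum. Hepatocytes supply only about 60 to 70% of liver DNA, but neither that nor lobe variation explains a gap this large.

Five similar results argue against missed injections, and a week is long enough to see editing.

I'd return to animals once a batch gives the same editing in culture with around a tenth of the volume. Then try two doses and vehicle, three mice each, with baseline bleeds and consistent fasting. If you can't reach that potency and mainly need the knockdown, editor mRNA in lipid nanoparticles or dual AAV8 is well established.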